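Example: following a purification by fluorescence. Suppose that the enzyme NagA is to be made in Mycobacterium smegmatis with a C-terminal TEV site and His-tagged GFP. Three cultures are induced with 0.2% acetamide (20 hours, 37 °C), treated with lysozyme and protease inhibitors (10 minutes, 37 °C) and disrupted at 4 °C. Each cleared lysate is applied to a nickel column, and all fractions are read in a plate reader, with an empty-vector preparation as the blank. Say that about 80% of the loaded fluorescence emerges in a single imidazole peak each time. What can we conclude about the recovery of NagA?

The plate reader follows GFP, so the question is whether anything separates GFP from NagA or changes its brightness along the way. The most serious possibility is linker cleavage, because free His-tagged GFP would bind nickel and elute much like the fusion, and the empty-vector blank would not reveal it. Acetamide and lysozyme do not cut peptide linkers, and no TEV protease has been added. Host proteases could act during induction or the warm lysozyme step, but that step is short and includes inhibitors, and nothing given suggests an unusually fragile fusion. Even if a tenth of the GFP were free and all of it were recovered, recovery of the intact fusion would only fall to about 78%. Cleavage would have to be extensive to change the picture.

The lysate and eluate also differ optically. Mycobacterial flavins and F420 fluoresce, but matched empty-vector fractions subtract that background. Absorption by lysate, or a pH shift from imidazole, could change the signal per GFP molecule. With cleared samples read in the linear range and imidazole adjusted to the buffer pH, this should be small compared with an 80% recovery.

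Finally, NagA is a metal-dependent deacetylase, so imidazole, the nickel resin or any EDTA in the inhibitor mixture could disturb its active-site metal while leaving GFP bright. That could alter specific activity, but it would not change how much protein you collected.

You can reasonably conclude that about 80% of the soluble, tagged NagA loaded was reproducibly recovered in the imidazole peak. The figure covers the column step, so it excludes material left in the pellet and later losses during TEV cleavage, and it does not measure purity or activity. In-gel fluorescence of unboiled load and peak samples would readily confirm that the signal sits at the fusion's size.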